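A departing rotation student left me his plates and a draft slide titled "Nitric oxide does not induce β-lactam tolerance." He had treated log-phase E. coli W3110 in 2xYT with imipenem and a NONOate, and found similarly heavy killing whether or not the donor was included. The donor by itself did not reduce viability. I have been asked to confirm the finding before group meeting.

Another 2xYT run could mislead me, because richly fed E. coli apparently holds enough proton motive force under nitric oxide to keep dying. I'll grow and treat cells in minimal medium with 0.4% glucose beside the broth, keeping his doses, and compare log10(survival with both agents / survival with imipenem). A nonlethal CCCP treatment, around 50 µM, will show whether uncoupling protects. DiSC3(5) fluorescence after 15 minutes, set against untreated and depolarized cells, will show how far membrane potential falls. If glucose cultures depolarize more and survive better, the slide should say that tolerance depends on the medium.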